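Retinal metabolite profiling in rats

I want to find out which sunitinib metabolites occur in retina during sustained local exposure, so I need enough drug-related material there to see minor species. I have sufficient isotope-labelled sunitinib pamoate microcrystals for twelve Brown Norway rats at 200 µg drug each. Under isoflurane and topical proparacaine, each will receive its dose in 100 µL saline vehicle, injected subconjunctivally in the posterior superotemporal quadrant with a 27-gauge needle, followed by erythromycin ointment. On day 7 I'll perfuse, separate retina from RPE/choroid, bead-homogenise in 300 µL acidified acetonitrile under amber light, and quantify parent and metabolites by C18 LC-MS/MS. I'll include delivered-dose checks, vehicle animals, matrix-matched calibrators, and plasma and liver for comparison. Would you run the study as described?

Detecting minor retinal metabolites depends on keeping a drug depot against the sclera for the full week. Poorly soluble pamoate microcrystals suit that purpose, and a 27-gauge needle should pass a well-dispersed suspension.

Pigmentation is one possible concern, since sunitinib binds melanin and will accumulate in the RPE and choroid of Brown Norway rats. However, that binding can also prolong local exposure, and the plan separates those tissues from retina. Amber light limits photoisomerisation, perfusion removes most blood-borne material, and matrix-matched calibrators address ion suppression. Metabolites made in the liver could reach the retina, but the question is which species occur there, and plasma and liver provide context. Extraction into 300 µL dilutes a small tissue, although that is a workable volume for bead homogenisation.

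The injection volume is harder to defend. A rat eye is roughly 6 mm across, so 100 µL approaches the volume of the entire globe. A single subconjunctival quadrant comfortably holds, as a rough estimate, a few tens of microlitres at most. Forcing in 100 µL risks a tense bleb, reflux along the needle track and spread into the orbit, with swelling that could impair lid closure. Escaped crystals would be cleared in tears or swallowed during grooming. The retained depot would become smaller and more variable, and minor metabolites could fall below detection and be read as absent. Delivered-dose checks might reveal immediate loss, but would neither prevent it nor necessarily capture later leakage. The large volume also adds no drug, because the dose is fixed at 200 µg, and there is no spare labelled material for a repeat.

The study should run with one change: deliver the same 200 µg in about 10 µL, or roughly 20 mg/mL as drug, confirming with unlabelled crystals that this suspension passes through the needle. The exact loss at 100 µL cannot be predicted, but confidence is high that it poses a substantial and avoidable risk to sustained retinal exposure.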